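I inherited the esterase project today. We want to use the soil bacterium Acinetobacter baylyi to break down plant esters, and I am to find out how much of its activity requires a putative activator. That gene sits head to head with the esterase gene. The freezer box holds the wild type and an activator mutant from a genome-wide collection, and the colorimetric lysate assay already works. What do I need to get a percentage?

First I need the mutant's real endpoints. A deletion designed from an older annotation might have taken the esterase's start or promoter too, which would mimic dependence in every replicate. I'll locate the construction primers' homology arms in the wild-type genome and compare everything between them with today's annotation on both strands. Without primer records, I'll sequence both cassette junctions. If the esterase gene or its control region is hit, I'll make a deletion inside the activator's coding sequence, spare the intergenic DNA, verify the junctions, and take my percentage from that strain.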